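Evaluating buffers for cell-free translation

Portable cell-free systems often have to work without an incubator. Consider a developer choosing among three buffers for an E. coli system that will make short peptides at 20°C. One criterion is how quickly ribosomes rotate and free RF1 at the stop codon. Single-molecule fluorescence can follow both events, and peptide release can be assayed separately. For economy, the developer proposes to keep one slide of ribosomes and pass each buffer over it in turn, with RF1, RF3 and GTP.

Each buffer needs fresh ribosomes carrying peptidyl-tRNA. Following peptide release, a ribosome behaves as though it needs a slow activation step before it can rotate, and RF3 does not hasten this step. On a reused slide, only the first buffer would include it. The others would report RF1 rebinding and could look ten times faster, even after adding the half second needed for release.

At saturating RF3, measure the mean interval τ between first RF1 binding and rotation. Then τ = 1/ka + 1/k3, where ka is the activation rate and k3, about 3 per second, is measured from productive RF3 binding to rotation. Add the RF1 departure time, roughly a second, and rank the buffers by that total.

For very short peptides, activation takes around 30 s at 20°C but less than 1 s at 30°C, so test at the intended operating temperature. Six-minute recordings at 10 frames per second, with dye lifetimes near 300 s, are suitable. These values are not established for full-length proteins or across stop codons, so confirm the ranking by bulk turnover with limiting RF1.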